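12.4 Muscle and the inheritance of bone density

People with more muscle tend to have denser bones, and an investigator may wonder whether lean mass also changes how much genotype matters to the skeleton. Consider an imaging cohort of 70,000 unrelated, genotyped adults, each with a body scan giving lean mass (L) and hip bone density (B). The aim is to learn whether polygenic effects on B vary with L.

Because lean mass is heritable, the modification could run the opposite way. L would then contain g×B for some genetic value g, and an interaction score multiplied by L would contain roughly g²×B. The resulting association with B is a bias, untouched by replication or robust standard errors. The product should therefore use the polygenic score for L.

Standardize the traits and split the cohort 80:20. In the larger part, adjusting for covariates, regress B on each variant, L and their product, and separately regress L on each variant. In the smaller part, use these weights to construct standardized additive, interaction and lean-mass scores. Confirm that the last predicts L, then test β₄ in:

B = β₀ + β₁S_add + β₂L + β₃S_int + β₄(S_int×S_L) + covariates + ε.

Measured L remains as a main effect. Repeat the entire procedure with B as the exposure, correcting for both tests.

The substitution sacrifices power, so a one-way finding indicates direction only when both tests are adequately powered, and it identifies no causal effect. Evidence for the procedure is mainly from simulation, and analysts should check it by simulating null and one-way interactions on their own genotypes.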